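Glance at a genotyping gel from a polyploid plant, see a wild-type-sized band, and you'll say that an intact allele remains. But both copies may carry insertions, with the primers amplifying a related locus instead. A believable size can hide a different molecule, which is why you sequence the band.

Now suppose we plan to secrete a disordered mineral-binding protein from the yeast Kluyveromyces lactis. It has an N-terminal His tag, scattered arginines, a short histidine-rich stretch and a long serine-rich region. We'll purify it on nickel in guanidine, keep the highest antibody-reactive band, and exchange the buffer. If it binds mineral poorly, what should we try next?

Notice that we chose our material by its position. Anything else that migrates there inherits the name we had in mind. Our high band, like that apparent allele, might be a relative, in this case a clipped chain slowed by sugars. We could spend weeks adjusting buffers for a protein whose binding region is gone.

With κ-casein from Pichia, O-glycosylated fragments can run well above the intact mass, and can copurify without their tag, probably through histidine clusters. For our yeast and protein, that's only a suspicion, and sequencing DNA won't test it. So we next compare anti-tag and anti-target blots, Edman-sequence the high band, and try a construct tagged at the other end. Whole protein should show the intended start and retain the C-terminal tag. If either is missing, we tackle truncation before adjusting the assay.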